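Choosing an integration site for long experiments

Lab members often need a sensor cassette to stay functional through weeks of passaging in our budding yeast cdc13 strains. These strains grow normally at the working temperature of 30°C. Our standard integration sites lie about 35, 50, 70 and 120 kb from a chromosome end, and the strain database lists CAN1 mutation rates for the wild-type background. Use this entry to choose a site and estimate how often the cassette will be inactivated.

Prefer the 120 kb site until the others have been tested. Wild-type rates can understate failure severalfold at the other three, because a normally growing culture can include cells with hypermutable single-stranded DNA extending over 70 kb.

1. Budget for roughly seven times the wild-type rate at 35 kb, four times at 50 kb, twice at 70 kb and no increase beyond about 90 kb. These factors rest on one allele and arm, so recalibrate for your allele, arm and temperature. They do not apply under fully permissive conditions.
2. Score Ddc1 foci at 30°C, since they reveal uncapping that growth hides.
3. Delete native CAN1 and place it at each site in separate mutant and wild-type strains, keeping 120 kb as the control. Reporters catch rare tracts that bulk DNA assays overlook, although they do not measure typical tract length.
4. Keep stocks at 23°C, grow test cultures at 30°C and select at 23°C. This confines uncapping to the test period.
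5. Use at least twelve cultures per strain, and more for twofold or smaller effects, because counts fluctuate widely. Solve μ = f/ln(Nμ), where f is mutant frequency and N is final cell number. Compare medians with 95% confidence intervals.
6. Link ADE2 to reporters beyond the last essential gene, where arm loss also gives resistance. On low adenine, white resistant colonies indicate mutation and red ones indicate loss.
7. Verify the cause. Deleting REV3 should abolish the excess. Ultraviolet light at about 45 J/m² should produce double mutants in linked reporters specifically in the capping mutant, with changes at pyrimidines of the unresected strand.
8. Inspect the region and cassette for inverted repeats, which can fold back and rearrange. Copies of about 300 bp can interact across 30 kb. Close pairs can act at 75% identity, but are unlikely to at 65%.
9. Multiply the cassette's expected wild-type rate of mutational inactivation by the measured fold increase, and choose a site with no detectable excess.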